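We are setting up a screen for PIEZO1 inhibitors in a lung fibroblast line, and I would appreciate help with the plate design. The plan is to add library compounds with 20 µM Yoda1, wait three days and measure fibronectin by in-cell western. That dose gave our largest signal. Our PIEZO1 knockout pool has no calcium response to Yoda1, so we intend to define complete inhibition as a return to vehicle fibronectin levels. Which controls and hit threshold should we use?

First find out how much of that fibronectin signal a perfect PIEZO1 inhibitor could remove. If half survived channel loss, an 80% threshold would reject the compounds you want.

Knockout often eliminates even multi-day Yoda1 effects, but a brief calcium recording cannot promise that, since prolonged exposure may engage other routes. Findings vary among laboratories, so run a pilot.

1. Give knockout and scrambled-guide cells a Yoda1 dose series and time-matched vehicle in three or more independent runs. Measure an early transcript and day-three fibronectin.
2. Verify calcium loss up to 20 µM at every passage. Compare baselines and confirm that TGF-β still induces fibronectin.
3. For every dose and readout, compute R = log(Yoda1/vehicle in knockout) / log(Yoda1/vehicle in control), with its uncertainty. This is the fraction retained. Test the genotype-by-treatment interaction, matched by run, and confirm with siRNA.
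4. Retest any remainder in validated null clones to distinguish leftover functional cells from off-target activity.

Screen where controls respond strongly and R is low, even if that means another dose or readout. Set your threshold against the portion that genetic removal eliminates.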